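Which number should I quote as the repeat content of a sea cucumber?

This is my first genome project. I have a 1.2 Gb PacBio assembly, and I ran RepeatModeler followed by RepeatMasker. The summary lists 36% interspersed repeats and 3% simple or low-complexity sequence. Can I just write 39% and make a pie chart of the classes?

Treat 39% as incomplete for now. Neither program is designed to catch long satellite arrays, as library building concentrates on interspersed families and the built-in tandem search on short motifs. A summary can look perfectly normal while omitting most of the tandem DNA.

Make a copy of your genome with the interspersed hits replaced by Ns, then run Tandem Repeats Finder on every scaffold:

`trf scaffold.fa 2 7 7 80 10 50 500 -d -h -l 10`

Try 2000 in place of 500 on one chromosome, and keep it if coverage rises appreciably. Subtract one from each start to get BED coordinates, then sort and merge these intervals with all your RepeatMasker hits. The number to quote is merged bases over assembly bases. Use that BED file to softmask the original too. Nobody can give you a reliable correction factor, and some genomes barely change.

I would replace the pie chart with ranges from your pipeline and HiTE. The slices depend on the classifier, even when the interspersed totals are close.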